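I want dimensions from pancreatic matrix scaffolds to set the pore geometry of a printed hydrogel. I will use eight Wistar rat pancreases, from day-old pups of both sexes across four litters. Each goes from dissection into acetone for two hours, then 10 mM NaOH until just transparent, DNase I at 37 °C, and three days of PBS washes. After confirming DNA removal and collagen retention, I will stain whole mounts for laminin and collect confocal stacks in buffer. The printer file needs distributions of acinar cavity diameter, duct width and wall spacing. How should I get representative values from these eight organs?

Counting enough cavities will be easy. Neonatal acini are a few tens of micrometres across, so a handful of stacks will yield hundreds. Littermates are not independent, but if litters differ by about 10%, four should give a standard error near 5%, which is adequate for printing. Sex is unlikely to matter much at one day old, and water-immersion optics in buffer should resolve cavities and all but the finest ducts.

The processing could shift dimensions much further. Two hours in acetone will dehydrate an organ this thin throughout, and 10 mM NaOH, at about pH 12, can swell collagen. Removing the cells then leaves basement membranes roughly 0.1 µm thick around cavities hundreds of times wider, with little mature collagen to hold them open. I cannot predict the net direction, but a 20% linear change seems plausible. That would be four times my sampling error, and as shrinkage it would halve cavity volume. All eight organs could agree closely because they share the same distortion.

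DNA removal and collagen retention would not reveal this, since a collapsed scaffold passes both. Whole-organ size would not supply a correction either, because spaces between lobules could widen while acini flatten. I need the same structures measured before and after.

I will therefore add one step, imaging thin edge lobules from each fresh pancreas in cold buffer with a membrane dye before acetone, and using duct branches to find them again in the laminin stacks. Starting with one pup, I will compare outer acinar diameters, outer duct widths and wall spacing in three dimensions. Where they agree within about 10%, I will use the scaffold distributions, weighting organs equally and reporting the spread between litters. Otherwise, the fresh measurements will set the printer file.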